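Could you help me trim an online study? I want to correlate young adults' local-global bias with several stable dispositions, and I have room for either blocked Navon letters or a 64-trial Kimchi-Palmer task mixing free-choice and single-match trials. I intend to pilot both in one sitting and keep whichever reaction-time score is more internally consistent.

That rule could discard your more repeatable score. Navon reaction-time bias holds together fairly well within a sitting, but correlates only about 0.4 across a week. Single-match bias reaches about 0.7 across a week, despite a modest uncorrected split-half, which sets no upper limit with so few trials. For dispositions, let retest decide.

Calculate each person's median correct local time minus median correct global time on single-match trials. Describe this as matching bias, since Navon measures something different, and give the slot to the 64-trial task.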